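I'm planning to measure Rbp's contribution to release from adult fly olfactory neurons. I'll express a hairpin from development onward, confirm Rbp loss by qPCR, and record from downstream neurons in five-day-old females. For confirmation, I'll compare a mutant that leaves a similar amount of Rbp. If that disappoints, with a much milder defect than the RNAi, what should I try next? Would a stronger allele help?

You would have two ways of removing the same thing that disagree. Because components of one machine support each other, the more dramatic intervention may have removed something extra. Influenza polymerase offers an example: of two mutants unable to bind RNA caps, only one moves faster in the nucleus, probably in part because it also loses a host partner.

Your hairpin could be like that faster mutant, with other release proteins as the lost partner. Hunting for an allele that matches it might just reinforce an inflated estimate of Rbp's role.

Measure the partners first. In larval motor neurons, Rbp RNAi lowers cac and Rim, halves unc-13 mRNA, and removes nearly as much Unc-13A protein as unc-13 RNAi does. The reason is unproven, and your neurons may differ. Assay all four transcripts in sorted neurons from the knockdown, the mutant and their matched controls, and follow up decreases by staining. Add a non-overlapping hairpin, which should reproduce the partner loss if it reflects biological coupling. If a partner falls only under RNAi, restore it there and see whether the defect shrinks towards the mutant's.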